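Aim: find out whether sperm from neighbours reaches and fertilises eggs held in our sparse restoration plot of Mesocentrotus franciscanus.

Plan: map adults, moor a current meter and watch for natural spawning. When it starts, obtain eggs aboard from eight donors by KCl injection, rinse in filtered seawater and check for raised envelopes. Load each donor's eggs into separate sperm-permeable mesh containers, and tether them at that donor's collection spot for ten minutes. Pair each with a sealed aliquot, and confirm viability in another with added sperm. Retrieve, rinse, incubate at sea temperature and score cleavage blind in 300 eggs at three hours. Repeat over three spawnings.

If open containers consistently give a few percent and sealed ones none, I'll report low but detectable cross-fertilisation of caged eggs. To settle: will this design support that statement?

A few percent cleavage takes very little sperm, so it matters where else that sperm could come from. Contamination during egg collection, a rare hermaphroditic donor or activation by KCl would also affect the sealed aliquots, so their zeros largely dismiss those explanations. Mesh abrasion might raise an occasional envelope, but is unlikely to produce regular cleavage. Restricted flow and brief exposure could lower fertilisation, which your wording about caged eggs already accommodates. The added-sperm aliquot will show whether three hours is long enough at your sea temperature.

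Could a donor's own sperm still account for the open containers while the sealed ones stay at zero? That would be a real worry in a hermaphrodite, such as a coral releasing eggs and sperm in bundles. Its own sperm would enter every container, and a small or delayed amount of selfing could escape the controls. Offspring genotypes would then be needed to establish the father.

Mesocentrotus franciscanus has separate sexes, however, and your eggs are collected aboard, rinsed, checked for envelopes and kept apart by donor. A rare hermaphrodite could not explain consistent results across eight donors and three spawnings. Cleavage that appears only after exposure to the sea during natural spawning therefore points to sperm from other individuals, and your statement names no particular male.

Go ahead as planned. If open containers consistently give a few percent and sealed aliquots none, you can report low but detectable cross-fertilisation of caged eggs.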